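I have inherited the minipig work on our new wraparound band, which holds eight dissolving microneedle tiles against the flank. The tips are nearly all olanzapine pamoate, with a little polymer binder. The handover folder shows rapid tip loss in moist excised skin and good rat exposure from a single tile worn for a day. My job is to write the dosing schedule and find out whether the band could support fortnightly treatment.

I am tempted to copy the rat schedule, but what would wet these barely soluble tips? Living minipig skin may need days to free them. If I unwrap early, they leave with the band, and eight tiles could deposit next to nothing.

I cannot predict the timing from the scant evidence, so I will test bands on live animals for 24, 48 and 96 hours. I need microscopy showing missing tips, tile assays that have flattened out, and plasma drug continuing after unwrapping. The shortest comfortable wear meeting all three becomes my schedule.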